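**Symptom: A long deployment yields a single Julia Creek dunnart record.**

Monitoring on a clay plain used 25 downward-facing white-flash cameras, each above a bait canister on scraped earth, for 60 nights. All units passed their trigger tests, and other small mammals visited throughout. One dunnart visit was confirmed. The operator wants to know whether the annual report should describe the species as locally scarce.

**Likely cause:** This setup can miss most resident Julia Creek dunnarts, yielding around a tenth as many detections per night as box traps. Trigger tests and visits by other species confirm only that the equipment functions.

**Diagnosis:** Find the target's rate, p, for the same setup on occupied grids by dividing independent events by working camera-nights. Multiply p by your effort, n, for the expected count, and use 1 − (1 − p)^n for the chance of any record. With p near 0.0005, 1,500 nights should yield about one event, and nearly half of such surveys would yield none. One visit is therefore an ordinary result.

**Remedy:** Report the species as present, with abundance unknown. Follow up in the cool, dry season with 100 box traps, 50 m apart, for seven nights, using peanut butter and bacon. Repeat across sessions. Retain cameras if rats are saturating the traps.

**Limits:** The rate is approximate, and findings elsewhere are inconsistent. Confirm it by alternating the methods on your own grid, with camera bait removed during trapping.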